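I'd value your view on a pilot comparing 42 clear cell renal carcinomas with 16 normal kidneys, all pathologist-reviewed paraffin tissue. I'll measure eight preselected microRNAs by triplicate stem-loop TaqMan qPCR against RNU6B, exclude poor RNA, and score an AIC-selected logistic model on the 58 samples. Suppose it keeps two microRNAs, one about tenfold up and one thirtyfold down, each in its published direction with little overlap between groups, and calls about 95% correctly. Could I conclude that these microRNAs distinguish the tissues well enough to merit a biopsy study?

If I imagine the biopsy study failing after such a clean pilot, my first suspect is that the same 58 samples chose the microRNAs, fitted the model and scored it. Neither triplicates nor pathology review can detect that optimism. But to change the decision, it would have to create most of the separation. Selecting among eight prespecified candidates can flatter a modest effect, yet it is very unlikely to produce tenfold and thirtyfold differences, with little overlap and both in the predicted directions. Those differences are visible without any model. As a rough estimate, I'd expect validation to cost a few percentage points, leaving accuracy well above the 72% obtained by calling everything tumour. Near-complete separation may make the coefficients unstable, but the markers would still discriminate.

My next suspect is RNU6B, which might differ between tumour and normal tissue, or survive fixation differently from microRNAs, even in samples that pass quality checks. However, a reference shift moves both markers in the same direction. One rises and the other falls, so their ratio changes about 300-fold, and RNU6B cancels out of that ratio. It could distort the individual fold changes, but can't explain the pattern.

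Finally, I wonder about what the pilot never sampled. Needle cores can mix tumour with normal kidney, which would particularly mask the downregulated marker, and they will include oncocytomas and other carcinoma subtypes. That is the likeliest source of poorer performance later, and measuring it is the purpose of a biopsy study.

So yes, I'd conclude that these microRNAs distinguish the tissues well enough to merit that study. I'd report 95% as apparent accuracy, add a bootstrap correction that repeats the selection, and fix the model and threshold before testing independent biopsies from a realistic range of renal masses.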